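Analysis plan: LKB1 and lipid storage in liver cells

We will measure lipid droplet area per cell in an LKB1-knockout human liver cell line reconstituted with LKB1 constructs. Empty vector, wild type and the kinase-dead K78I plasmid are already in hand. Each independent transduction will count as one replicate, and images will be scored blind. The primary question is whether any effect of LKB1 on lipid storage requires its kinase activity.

We will add inactive D194A and make it the primary test of kinase independence. K78I will be analyzed as partly active, since its reported residual activity, near 10%, could produce a rescue that would be mistaken for scaffolding.

At matched LKB1 protein levels, we will compare each construct with empty vector, interpreting the mutants only if wild type rescues. Rescue by K78I without rescue by D194A will be reported as suggesting that low activity suffices. We will conclude in favor of kinase independence only if D194A also restores droplet area.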